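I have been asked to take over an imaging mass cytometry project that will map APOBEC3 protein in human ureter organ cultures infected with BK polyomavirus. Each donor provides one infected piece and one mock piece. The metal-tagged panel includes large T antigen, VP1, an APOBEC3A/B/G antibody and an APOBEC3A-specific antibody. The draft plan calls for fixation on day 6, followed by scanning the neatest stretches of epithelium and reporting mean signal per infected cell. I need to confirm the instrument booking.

The fixation date matters more than anything in the panel. Six days would suit dividing cultures, but this epithelium is quiescent, and its APOBEC3 appears when infected cells are breaking down and being expelled. I could wait until day 14, see viral antigen everywhere, and still get nearly empty APOBEC3 channels. Changing the detector does not hurry the tissue.

I will therefore fix both pieces around day 21 and move the booking. Infected cells should still be numerous then.

Choosing the neatest fields would also work against me. I will screen sections from several depths for inclusions, dissolving nuclei and VP1-positive cells lifting away, then scan those sites on adjacent sections, along with a positive control. After segmentation, I need three classes to compare with mock: antigen-positive cells, their antigen-negative neighbours and remote cells. Averaging only the first would discard most responders.

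Support for that exact day is thin, and donors differ. I will inspect the first donor before committing the rest, going later if extrusion has not begun and mocks are healthy, or earlier if the lining is destroyed.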